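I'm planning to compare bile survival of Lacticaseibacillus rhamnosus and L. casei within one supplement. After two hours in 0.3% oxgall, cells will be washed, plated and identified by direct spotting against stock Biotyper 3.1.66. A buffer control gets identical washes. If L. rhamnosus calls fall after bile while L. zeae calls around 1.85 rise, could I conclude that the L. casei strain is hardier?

Losses during washing are an obvious worry, but your identically washed control allows for them.

The weaker link is translating an uncertain match into the name of its nearest relative. Errors in pattern matching needn't follow the family tree. Among similar candidates, measurement quality and gaps in strain coverage probably help decide which name comes first.

Here you would credit L. casei with every L. zeae colony, which seems fair when it has one reference spectrum and L. rhamnosus has thirteen. But those thirteen don't ensure a match. For supplement colonies spotted directly on this library, L. zeae at 1.7–2.0 most likely means L. rhamnosus, on the limited evidence available. You would be moving survivors into their competitor's column, and could get the ranking backwards.

Save those colonies from both arms and test them for L. rhamnosus first, by PCR with primers that exclude L. zeae and L. casei. Known L. rhamnosus should amplify, while those two and L. paracasei should stay blank. Verify positives with a second, independent assay, and calculate survival from the corrected counts.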